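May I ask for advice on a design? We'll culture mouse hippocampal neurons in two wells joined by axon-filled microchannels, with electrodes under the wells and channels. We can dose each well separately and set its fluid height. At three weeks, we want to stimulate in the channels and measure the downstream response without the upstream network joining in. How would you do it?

You need to shut down a network while using its output fibres a short distance away. Over such distances drugs may not stay where they're put, so aim at a step that the unwanted activity needs and the stimulated fibres don't.

Both need action potentials, which makes tetrodotoxin, the obvious choice, a poor one. Even with flow opposing it, you would lose around 90% of evoked responses, probably through seepage into the channels, and underrate the pathway. Only the unwanted bursts need upstream synapses.

Block those with CPP and CNQX, 50 µM each, in the upstream well. Record baseline responses first, set the downstream surface about 2 mm higher to protect its synapses, and skip the first 20 minutes. Include a sham exchange, then confirm that stimulation drives downstream bursts and no upstream ones.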